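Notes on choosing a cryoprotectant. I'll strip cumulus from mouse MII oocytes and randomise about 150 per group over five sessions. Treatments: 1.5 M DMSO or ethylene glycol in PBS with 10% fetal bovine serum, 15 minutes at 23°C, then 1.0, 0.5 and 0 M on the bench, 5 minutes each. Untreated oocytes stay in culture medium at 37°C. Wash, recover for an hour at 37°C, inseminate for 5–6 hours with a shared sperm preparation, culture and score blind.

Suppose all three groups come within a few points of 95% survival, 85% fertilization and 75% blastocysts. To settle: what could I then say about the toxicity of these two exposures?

A null result is informative only if the cryoprotectants entered the cells. An oocyte 75 µm across has a volume-to-area ratio near 12 µm. With permeabilities of roughly 5–20 µm per minute, entry takes a few minutes, so 15 minutes gives substantial loading. The five-minute dilution steps likewise allow most of each excess to leave.

Treated oocytes also spend about 30 minutes at room temperature, which can disturb the spindle, while controls stay warm. That would confound a deficit, but none appears, and an hour at 37°C allows mouse spindles to reassemble. Cooling damage would widen a gap, so it cannot explain the agreement.

Both agents can also raise intracellular calcium, releasing cortical granules and hardening the zona. However, 10% fetal serum supplies roughly 1–2 mg/mL fetuin, and its inhibitory activity is unlikely to be exhausted by the traces of protease released. Fertilization of 85% through intact zonae argues against meaningful hardening.

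Neither exposure, including its cooling and dilution, would therefore show detectable toxicity to survival, fertilization or blastocyst formation. With 150 oocytes per group, losses beyond roughly ten points would be unlikely, although smaller ones remain possible. The result would not rank the agents, and applies to these serum-containing conditions at 23°C, leaving freezing and post-implantation development untested.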